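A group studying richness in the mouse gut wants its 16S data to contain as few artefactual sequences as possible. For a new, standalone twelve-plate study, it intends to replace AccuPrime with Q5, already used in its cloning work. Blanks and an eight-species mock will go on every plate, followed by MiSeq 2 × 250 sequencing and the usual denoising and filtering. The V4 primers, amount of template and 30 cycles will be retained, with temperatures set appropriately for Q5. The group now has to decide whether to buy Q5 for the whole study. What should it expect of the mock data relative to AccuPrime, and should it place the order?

Q5's appeal is its fidelity, but the artefacts that inflate richness come in more than one form. Fidelity describes how often a wrong base is inserted. Chimeras form when an unfinished strand anneals to a different template and is extended, and a low substitution rate offers no assurance about that. Cloning usually involves a single template, so the group's success there says little about a mixture of related 16S genes.

I would expect fewer polymerase substitutions with Q5, although MiSeq errors will obscure part of the gain. The nearly complete overlap of V4 reads, followed by denoising, already removes many such errors with either enzyme. Chimeras are more awkward, because they can be abundant, accurately read sequences that denoising accepts, and chimera filters miss some, especially those with similar parents.

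Thirty cycles may carry the reactions into the late phase, when concentrated products compete with primers and template switching becomes easier. How much occurs depends on the enzyme, buffer and yield, so keeping template and cycle number constant does not keep chimera formation constant. Q5 could well give a mock with fewer base errors but more chimeras, and as many or more spurious variants after filtering. I cannot settle that balance from a fidelity specification.

Compatibility with older data is irrelevant to a standalone study, and the temperatures are already being adjusted. Mocks on every plate would reveal artefacts, but only after the purchase, and with no AccuPrime comparison. Eight species will also probably understate the problem in gut samples, which offer many more possible parents.

The group should hold the bulk order and use its cloning stock for one small comparison, amplifying the mock in replicate with both enzymes under the intended conditions. After the usual pipeline, it should count spurious variants, including surviving chimeras, at equal read depth. If Q5 leaves consistently fewer while recovering all eight species, it should buy Q5. Otherwise it should stay with AccuPrime.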